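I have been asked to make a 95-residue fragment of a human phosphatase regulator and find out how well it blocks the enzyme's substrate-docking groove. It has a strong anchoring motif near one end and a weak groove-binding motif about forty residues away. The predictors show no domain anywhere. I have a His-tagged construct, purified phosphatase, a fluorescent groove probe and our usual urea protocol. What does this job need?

Above all, it needs a native preparation. Local structure that predictors miss may position the motifs to bind together, and dialyzing out urea may not restore it. The anchor would still hold, so overall binding could look respectable with the groove mostly empty.

I'll lyse cold with lysozyme and avoid urea, guanidine and heat through storage, treating a weak-motif deletion and an inactive-anchor mutant identically.

Then I'll measure the probe's Kd on this enzyme batch and titrate in my fragment, following polarization. With total enzyme P, probe L, fragment C and bound probe B, free enzyme is R = Kd × B/(L − B). Bound fragment is X = P − B − R, and the competition constant is Kc = R × (C − X)/X.

Kc should approach the overall dissociation constant, which I'll measure separately without washes. A much larger Kc, with the deletion barely weakening binding, would suggest poor cooperation. The evidence for such damage comes from one protein pair, so before ever switching to urea I'd compare both preparations by competition and confirm their intact masses.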